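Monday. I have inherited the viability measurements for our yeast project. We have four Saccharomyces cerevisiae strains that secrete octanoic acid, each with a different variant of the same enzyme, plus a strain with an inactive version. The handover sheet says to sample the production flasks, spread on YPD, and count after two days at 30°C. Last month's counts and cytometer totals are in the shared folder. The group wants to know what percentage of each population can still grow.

A colony gets into a spreadsheet like this only after a cell has recovered, started dividing, and built something large enough to see. Cells damaged by the acid they make may pause before starting. So a two-day count is the eventual count multiplied by the share visible on day two, and that share could be different for each variant. A slow starter with plenty of survivors could look like our sickest strain. Replicates would all mislead me in the same way.

What I mainly need to change is when I stop counting. I cannot repair last month's numbers, so I will start afresh.

1. I will spread independent cultures of all five strains on plain YPD, saving several dilutions and some uninoculated plates. The same samples go through the cytometer for total cells/mL.
2. After the usual incubation at 30°C, I will dot the colonies and pencil in a provisional number.
3. I will then keep the plates at room temperature, guarded against drying, and dot new arrivals every day through at least day five.
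4. I will finish only when every strain has added nothing for two days running.
5. From plates ending with about 30–300 colonies, I will calculate CFU/mL = colonies / (mL spread × dilution as a fraction). Dividing by total cells/mL and multiplying by 100 gives the percentage requested. Days to plateau get their own column.

The uninoculated plates should stay clean throughout, and the inactive-enzyme strain should come close to one CFU per counted cell. I will also divide each first count by its final count. Unless those ratios are alike, the handover sheet needs rewriting.

The five-day guide rests on limited evidence in bacteria, and yeast may take longer. My daily tallies will settle that for these strains, though I must check again if we change the variant or sampling age.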